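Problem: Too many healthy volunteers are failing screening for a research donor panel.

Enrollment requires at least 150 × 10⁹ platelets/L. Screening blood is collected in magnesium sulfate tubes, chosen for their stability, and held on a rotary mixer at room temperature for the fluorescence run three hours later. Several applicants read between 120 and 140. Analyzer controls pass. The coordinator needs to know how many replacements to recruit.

Action: Retest before replacing anyone. Magnesium sulfate preserves counts in tubes standing still, but three hours of even gentle rotation removes roughly a third through clumping. Estimate fresh counts by dividing by about 0.67. These applicants were probably near 180–210 and eligible. Individual losses vary, so decide enrollment from fresh, promptly counted blood.

Switching to citrate will not help, because rotation doubles its three-hour loss to around 30%, beyond the usual 10–20% allowance. Use EDTA, which barely changes with rotation. For people whose platelets clump in EDTA, keep magnesium sulfate tubes upright and still.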